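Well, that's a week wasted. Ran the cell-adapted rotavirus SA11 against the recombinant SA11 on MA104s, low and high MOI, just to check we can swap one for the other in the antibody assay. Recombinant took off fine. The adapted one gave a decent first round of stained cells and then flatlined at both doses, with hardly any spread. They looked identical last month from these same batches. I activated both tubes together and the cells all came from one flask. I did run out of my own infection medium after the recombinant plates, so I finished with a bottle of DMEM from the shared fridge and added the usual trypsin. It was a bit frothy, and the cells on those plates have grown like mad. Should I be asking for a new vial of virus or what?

I wouldn't ask for a new vial yet. My bet is that the shared DMEM had serum in it, which would explain both the froth and the cells growing like mad. Serum inhibits trypsin, so your preactivated virus could enter and give a decent first round, but its progeny stayed uncleaved and barely spread. Only the adapted virus got that bottle, and its good first round suggests the stock is fine.

Ask whoever owns the bottle whether they added FBS. For a same-day check, dilute your cell dissociation trypsin about fivefold in the suspect medium and in known serum-free DMEM, and put each on PBS-washed cells. Much slower rounding in the suspect medium points to serum, though it may take a while in either.

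The decisive test is one small plate with both viruses in both media at an MOI of about 0.01. Activate as usual, wash the monolayers twice with serum-free medium, and add your normal maintenance trypsin, typically around 0.5 µg/mL depending on the grade. Stain one set at about 8 hours and another at 24 to 48 hours. If it's the bottle, both viruses will stall in it and both will spread in fresh medium. I'd run the full comparison alongside in fresh medium, so you don't lose another week.

If both spread in both media, suspect a missed or weak trypsin addition last time. If neither spreads in fresh medium, replace the trypsin. Only if the adapted virus alone still stalls would I thaw another aliquot and retiter it, then request a new vial if that fails too.

This run can't tell you whether the two are swappable, so leave it out of the comparison. For the repeat, make one batch of infection medium for every plate, with 20% extra. Include a titration of your reference antibody against both viruses at matched infectious input, since agreement there is what really justifies the swap.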